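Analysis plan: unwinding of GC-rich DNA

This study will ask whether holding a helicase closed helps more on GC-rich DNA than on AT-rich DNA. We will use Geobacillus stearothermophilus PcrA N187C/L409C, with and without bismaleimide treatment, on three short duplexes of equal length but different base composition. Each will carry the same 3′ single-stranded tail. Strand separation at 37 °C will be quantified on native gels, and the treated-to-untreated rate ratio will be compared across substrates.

Establish the unlocked baseline first, by titrating dithiothreitol (DTT) against untreated and crosslinked enzyme side by side. The untreated mutant must be presumed at least partly locked, because its two engineered cysteines spontaneously join in a disulfide that holds the active conformation. Expect it to unwind short tailed duplexes strongly at a few hundred nanomolar. Ratios near one on every substrate could therefore conceal a real benefit of locking.

Routine reducing buffer is no assurance against this. The mutant drives amplification near 65 °C in 10 mM DTT and is inhibited only beyond roughly 50 mM. Amplification involves more than unwinding, so the dose for our gels at 37 °C must be determined directly.

Draw all enzyme from one purification. Generate the crosslinked reference by reduction, removal of reductant and immediate addition of bismaleimide. On the duplex of intermediate composition, collect time courses for both samples at one limiting enzyme concentration in 0, 10, 50 and 100 mM fresh DTT. Adopt the dose that gives the greatest inhibition of untreated enzyme while sparing the reference. If the samples fail to separate at any dose, try a single-cysteine variant as the baseline.

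Where pretreatment is used, begin by trying 30–60 minutes at room temperature in 100 mM DTT at pH 8. Include the adopted dose in every subsequent unwinding reaction, as the disulfide can form again. Reserve the description "fully reduced" for material that has been acid-quenched, alkylated under denaturing conditions and verified by mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Finally, measure initial rates on all three duplexes and divide each crosslinked rate by its baseline rate in the same buffer. Base the conclusion about GC content on these ratios, and present the titration with them.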